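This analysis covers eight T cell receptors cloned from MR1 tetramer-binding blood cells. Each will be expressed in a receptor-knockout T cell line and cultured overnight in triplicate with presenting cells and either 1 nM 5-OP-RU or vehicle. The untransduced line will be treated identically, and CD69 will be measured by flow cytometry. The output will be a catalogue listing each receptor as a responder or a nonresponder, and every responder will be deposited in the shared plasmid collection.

Overnight CD69 at one dose misleads when it is used to compare sensitivity, because MR1-reactive receptors about tenfold apart early on can end up looking alike in transduced lines. This catalogue records only whether each receptor responds, which an overnight assay answers. A weaker receptor that matches a stronger one is still correctly called a responder. We will therefore use the overnight readings as planned. Receptors whose CD69 rises with ligand above both their vehicle wells and the untransduced control will be listed as responders and deposited.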